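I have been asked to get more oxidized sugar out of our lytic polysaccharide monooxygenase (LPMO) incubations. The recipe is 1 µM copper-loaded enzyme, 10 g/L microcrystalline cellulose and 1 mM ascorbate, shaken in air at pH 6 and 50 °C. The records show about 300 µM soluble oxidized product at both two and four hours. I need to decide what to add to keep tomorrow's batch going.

The product amounts to only 0.3 of the starting ascorbate. Each cleavage costs about one ascorbate, so some could well remain, even allowing for side reactions and oxidized sites on the solid. The enzyme may have failed first, probably by oxidizing itself.

My instinct would be to replace both, but that could lower the yield. Surplus ascorbate probably makes excess hydrogen peroxide, which damages the new enzyme. I should try enzyme alone before assuming that four warm hours have used up the reductant.

I will split the stalled suspension five ways: no addition, enzyme, ascorbate, enzyme plus ascorbate, and cellulose plus ascorbate, all at the original doses. After about 20 hours, I will filter, digest the filtrates with endoglucanase and quantify oxidized dimers and trimers chromatographically. Then I will compare dilution-corrected gains over the control.

If enzyme alone restarts production and the enzyme-free additions do not, the batch gets another 1 µM enzyme. Ascorbate goes in only if the combination does better. I will retest before another round, since the reductant must eventually run out.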